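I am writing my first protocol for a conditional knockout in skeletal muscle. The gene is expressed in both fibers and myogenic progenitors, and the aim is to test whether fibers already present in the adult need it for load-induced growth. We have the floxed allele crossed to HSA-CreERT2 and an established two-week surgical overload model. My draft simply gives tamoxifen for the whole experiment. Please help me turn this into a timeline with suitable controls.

Build the timeline so that tamoxifen is gone before satellite cells wake up. Their differentiating descendants express skeletal actin, so your driver can apparently recombine in them, probably ahead of fusion. Impaired fusion alone can remove much of the growth response, reduce protein synthesis and increase fibrosis. Your draft could not tell that apart from a defect in established fibers.

On days −18 to −14, give one dose daily to undisturbed knockouts and Cre-negative controls. These are the only doses.

Until day 0, wait for clearance. This interval has not been optimized, and a stable protein may need more time to disappear.

On day 0, perform overload or sham surgery. Use unoperated muscle to confirm deletion and obtain the myonuclear recombination efficiency, e. Later expression cannot tell you whether induction worked, since infiltrating cells, progenitors and fresh myonuclei all contribute.

Between days 3 and 7, isolate myogenic cells by sorting, taking care to retain differentiating ones, and assay recombination against vehicle controls. If tamoxifen has caused any, prolong the wait before surgery. The case for progenitor deletion is indirect and reports conflict, which makes this local check necessary.

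Around day 7, stain for embryonic myosin to reveal newly formed fibers. A week later you would miss most of them.

On day 14, measure fiber cross-sectional area, as mass can increase without fiber growth. By now most fibers will have accepted a progenitor carrying intact alleles. Measure the resulting expression within fibers by in situ hybridization, and estimate the proportion of unrecombined myonuclei as 1 − e × N0/N1. Here N0 is nuclei per fiber after sham surgery and N1 is the count after overload.

When re-expression is substantial, unchanged growth does not show that the gene is dispensable. You can run continuous dosing as an additional group, provided you describe it as targeting differentiating progenitors as well as fibers. Pax7-CreERT2 mice help assign the progenitors' share.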